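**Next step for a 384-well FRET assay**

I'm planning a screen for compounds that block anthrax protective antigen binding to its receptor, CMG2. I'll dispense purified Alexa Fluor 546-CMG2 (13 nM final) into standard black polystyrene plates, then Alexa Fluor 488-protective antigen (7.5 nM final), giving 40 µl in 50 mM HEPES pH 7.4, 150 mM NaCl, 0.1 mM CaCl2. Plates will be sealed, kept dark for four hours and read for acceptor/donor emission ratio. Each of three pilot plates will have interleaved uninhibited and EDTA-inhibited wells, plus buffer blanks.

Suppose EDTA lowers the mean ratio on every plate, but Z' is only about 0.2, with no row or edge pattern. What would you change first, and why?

EDTA lowers the ratio on every plate, so the assay detects metal-dependent binding, but the scatter is too large for the window. The lack of a spatial pattern argues against evaporation, temperature gradients or a faulty dispenser channel.

What stands out is that the buffer has no detergent or carrier protein. Could the plastic take up enough protein to matter? Each well holds about 25 ng of protective antigen and roughly 10–20 ng of CMG2. Its wetted surface, roughly 0.5 cm², can adsorb something like 50–100 ng, and it has four hours to do so. Much of both proteins could therefore be lost, with CMG2 most exposed because it goes in first. Taking a ratio will not correct this, since uneven losses change the acceptor-to-donor balance and the fraction bound, while weaker signals add noise.

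Adsorption is the likeliest cause, and comparing Z' and raw intensities with and without detergent will test it. I would first add about 0.05% Tween-20 to the buffer, including the protein dilutions, and repeat the pilot.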